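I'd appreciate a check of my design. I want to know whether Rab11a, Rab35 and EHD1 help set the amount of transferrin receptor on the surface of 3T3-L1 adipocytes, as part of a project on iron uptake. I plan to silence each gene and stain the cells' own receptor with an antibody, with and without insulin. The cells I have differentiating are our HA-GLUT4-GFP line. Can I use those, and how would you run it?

Yes, use them. The concern with such cells arises when tagged GLUT4 is used to judge knockdowns: in at least one 3T3-L1 line, it largely misses effects on endogenous surface GLUT4 in the parental cells. Your readout is endogenous transferrin receptor, whose surface responses to knockdown are about equal in that reporter line and its parent. The ordinary design is appropriate.

1. Transfect the adipocytes with non-targeting siRNA or one of two independent siRNAs per gene. Put all conditions on the same plate, in replicate wells, so that staining differences do not masquerade as gene effects.

2. Confirm depletion in matched wells on the day of the assay, preferably by immunoblot.

3. Serum-starve for 2 h, then leave cells untreated or give 100 nM insulin for 20 min. Insulin raises surface transferrin receptor, so each condition needs its own control.

4. Chill the cells to stop trafficking, and stain them live with an antibody against the extracellular part of the mouse receptor. Wash, fix, and add a secondary antibody and a nuclear stain. Choose a far-red secondary to keep its signal clear of GFP, and include wells without primary antibody.

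5. Permeabilise a parallel set of wells and stain for total receptor. This distinguishes a change in distribution from a change in amount, which matters because receptor expression responds to iron status.

6. Subtract background, calculate the signal per cell, and express surface, total and surface/total values relative to the non-targeting control under the same insulin condition.

7. Repeat in three independent differentiations, treating each as one replicate. Call a hit when both siRNAs move surface receptor consistently in the same direction.

Carry on with the cells you are differentiating, and take the confirmed hits into your iron uptake assays.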